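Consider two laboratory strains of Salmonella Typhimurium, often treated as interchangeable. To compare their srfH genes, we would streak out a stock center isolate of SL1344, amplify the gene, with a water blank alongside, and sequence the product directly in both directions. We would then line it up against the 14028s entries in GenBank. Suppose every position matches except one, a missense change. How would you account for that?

My first question is whether the method could have created the mismatch. A polymerase error seems unlikely, because direct sequencing reads the consensus of many molecules. With a colony's worth of template, even a first-cycle error would be a tiny minority. Agreement between clean forward and reverse traces would dispose of a miscalled base, and a negative water blank would argue against reagent contamination.

Could the change be peculiar to this stock, or an error in the reference? Either is possible, but a few passages rarely fix a mutation in a particular gene of about a kilobase, and agreement among independent 14028s entries would make a database error improbable. Checking the position in the published SL1344 genome would readily show whether the allele is typical of the strain.

I also have no reason to expect identity. These strains descend from separate isolates and differ at many sites, and srfH, also called sseI, lies on the Gifsy-2 prophage, where variation is unsurprising.

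I would therefore read this as a real single-nucleotide polymorphism, giving the two strains SrfH effectors that differ by one amino acid. Whether that alters function would require comparing the alleles in the same genetic background.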